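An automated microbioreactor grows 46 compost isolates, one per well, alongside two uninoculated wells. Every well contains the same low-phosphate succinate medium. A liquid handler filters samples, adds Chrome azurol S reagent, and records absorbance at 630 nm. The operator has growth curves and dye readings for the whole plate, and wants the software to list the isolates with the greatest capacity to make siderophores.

Begin with what a well accumulates. For strain s in medium m, ignoring losses,

T(s,m,t) = ∫ q(s,m,t) X(s,m,t) dt,

where T is titer, X is biomass concentration, and q is production rate per unit biomass. Carbon source changes both factors, differently for each strain. A shared medium therefore does not cancel out of comparisons, and dividing by growth cannot repair the ranking. A good producer can give nearly zero on either succinate or glucose.

The software should instead calculate

score(s) = maximum of T(s,m,t) over tested media and days.

Give every isolate separate glucose and succinate wells, plus benzoate if space allows, and sample on days 3, 5, and 9.

Phosphate also affects T, and lowering it can more than halve production. Compare about 70 mM with one-tenth strength on several isolates. If full strength wins, program a fivefold water dilution of samples and blanks to reduce dye interference. Then

T = 5 × f((blank − sample)/blank),

where f converts the response using desferrioxamine B standards in equally diluted medium. Scores are semiquantitative, so close ones are ties.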